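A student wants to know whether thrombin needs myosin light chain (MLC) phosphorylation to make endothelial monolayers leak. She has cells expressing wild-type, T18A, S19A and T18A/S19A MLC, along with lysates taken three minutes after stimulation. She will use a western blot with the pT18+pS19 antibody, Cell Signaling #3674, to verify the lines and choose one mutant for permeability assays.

A phosphate on T18 is enough for #3674 to detect the S19A mutant on a western blot.

**Which lanes should be positive if her lines are correct?**

Wild type and S19A should be positive, while T18A and T18A/S19A should be blank. An S19A band is therefore no reason to discard that line. Its strength is unpredictable, and the evidence comes from one endothelial cell type.

**How can she find out what that band contains?**

She should rerun the lysates on Phos-tag gels, which separate MLC by phosphate count, and probe for total MLC and with #3674. The S19A signal should sit level with wild type's middle, one-phosphate band. Checking native lysates would mislead her, probably because their singly phosphorylated MLC mostly carries pS19. Immunofluorescence would too, since S19A cells barely stain.

**Which mutant belongs in the permeability assay?**

She needs T18A/S19A, compared with wild type. Each single mutant keeps a usable site and can still support barrier disruption, so leakage in either would not show that phosphorylation is dispensable.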